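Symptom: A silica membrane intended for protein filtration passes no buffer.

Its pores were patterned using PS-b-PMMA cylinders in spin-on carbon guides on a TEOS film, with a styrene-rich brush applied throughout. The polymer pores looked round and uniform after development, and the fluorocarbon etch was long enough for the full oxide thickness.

Suspect buried PS before extending the oxide etch. The brush can turn carbon walls PS-wetting yet leave TEOS PMMA-wetting. That floor gathers a separate PMMA layer, and the attached PS blocks seal off the cylinder with tens of nanometers of polymer. Thickness depends on your process, so measure it in a TEM cross section of a developed sample. Before etching oxide, use directional oxygen plasma for that thickness divided by the in-hole rate, plus overetch, provided the mask can withstand it. Strip and verify that the pores are open.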